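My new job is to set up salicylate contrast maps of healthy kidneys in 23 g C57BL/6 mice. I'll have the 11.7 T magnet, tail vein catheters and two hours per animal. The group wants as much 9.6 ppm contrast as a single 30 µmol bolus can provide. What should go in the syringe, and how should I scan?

My instinct is to order the molecule I intend to detect. But I'll inject in one place and measure in another, so signal depends on what arrives. A precursor that is invisible in a tube could win if it distributes better and is unmasked quickly.

For salicylate, that precursor is aspirin, which esterases deacetylate within minutes. It also binds albumin less tightly, though nobody has shown that this matters here. I couldn't deduce the winner, but it is known for mouse kidneys: aspirin DL-lysine climbs faster and gives around 15% contrast, where equimolar sodium salicylate gives 5%. Those figures are thinly supported, but my instinct could cost about two thirds of the signal.

So I'll dissolve aspirin DL-lysine freshly in sterile water at 300 mM, about 98 mg/mL, and inject 100 µL. That is roughly 240 mg/kg of aspirin, so I must confirm tolerability first. Before injection I'll collect a B0 map, unsaturated references and ±9.6 ppm baselines, saturating at 6 µT for 3 seconds. Then I'll alternate offsets for 60–70 minutes to cover the 30–40 minute peak, with a few salicylate mice in the pilot to confirm the choice.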